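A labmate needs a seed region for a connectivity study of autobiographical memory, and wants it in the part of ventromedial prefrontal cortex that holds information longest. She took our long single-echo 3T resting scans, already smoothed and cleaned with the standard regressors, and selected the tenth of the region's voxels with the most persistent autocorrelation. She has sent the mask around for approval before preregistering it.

I would hold off on registering this mask, because her rule may select the voxels the scanner sees worst. With this processing, weak signal near the sinuses tends to come with prolonged autocorrelation, apparently because the noise there is slow. A seed placed in it could yield a connectivity map of breathing or head movement. Other groups have had mixed results on this point, but she can check quickly by overlaying the mask on a map of temporal signal-to-noise ratio (tSNR).

To make that map, she divides each voxel's average intensity, from before cleaning, by its standard deviation over time. She should then estimate persistence by fitting a·exp(−bt) + c to autocorrelations spanning about 100 seconds, or as long as they take to flatten. The decay time at a threshold of 0.1 is ln[a/(0.1 − c)]/b. Voxels whose c is at least 0.1 never cross, and should be flagged instead of being ranked as slowest.

The essential change is to choose the seed from adjusted values. She should plot decay time against tSNR, fit a regression, and save the residuals. She should do the same from scratch in independent scans, preferably from another scanner, and correlate the two residual maps. If they agree, she can use voxels that rank high in both. If they do not, these data cannot justify a timescale-based seed, and an anatomical one is more defensible.

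Before freezing the mask, she should see whether it moves under other thresholds, smoothing widths and high-pass filters, remembering that filters remove real slow activity too. She should also check that the region's median decay exceeds that of visual cortex in the same people, including among voxels of comparable tSNR. That ordering deserves more trust than the durations.

The preregistration should describe the seed as having reproducibly slow BOLD signal, since artifacts tied to anatomy can survive these checks.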